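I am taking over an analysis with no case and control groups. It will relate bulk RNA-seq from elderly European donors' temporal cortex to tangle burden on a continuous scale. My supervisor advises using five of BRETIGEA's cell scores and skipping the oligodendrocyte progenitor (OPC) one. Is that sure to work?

Keeping it blindly would mean claiming OPC adjustment from markers that hardly agree, correlating around 0.1 whatever my outcome variable. So yes, skipping it removes an unreliable covariate. Better tangle associations aren't assured, because that comparison hasn't been made, and real OPC shifts stay unmodelled.

I'll go with five. I'll reinstate OPCs only if their top 100 markers reach a median correlation near 0.4, well over expression-matched random genes, and 100 random draws of 25 from each type's top 250 show OPC scores to be as repeatable as the rest.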